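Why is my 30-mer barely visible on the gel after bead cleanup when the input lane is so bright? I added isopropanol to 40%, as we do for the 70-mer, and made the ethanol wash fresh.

Your 30-mer probably stayed in the supernatant. Shorter oligos need more alcohol to bind, so 40% isopropanol can capture a 70-mer while leaving nearly all of a 30-mer behind.

Raise the isopropanol to 54.5%, adding more beads to hold the PEG at 7.5%. For 50 µl of sample, that means 234 µl of beads (in 20% PEG) and 341 µl of isopropanol. Even then you may recover only a little over half, depending on your beads and buffer, so test spare oligo first. Bind for 10 to 15 minutes and let the liquid clear fully on the magnet. If you still have the old supernatant, add fresh beads and isopropanol to reach the same concentrations, and you may get much of the oligo back.

The next suspect is the wash, because even fresh 70% ethanol can strip something this short. Use two quick 85% washes on the magnet. Incomplete elution is less likely, but avoid overdrying and resuspend the beads thoroughly for 5 minutes.

To locate the loss, run equal fractions of input, eluate, supernatant and wash on a 15% urea gel with SYBR Gold, precipitating the last two first. A band in the supernatant points to binding, and one in the wash points to the ethanol. Should you need better recovery, use an oligo cleanup column or ethanol precipitation with glycogen.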